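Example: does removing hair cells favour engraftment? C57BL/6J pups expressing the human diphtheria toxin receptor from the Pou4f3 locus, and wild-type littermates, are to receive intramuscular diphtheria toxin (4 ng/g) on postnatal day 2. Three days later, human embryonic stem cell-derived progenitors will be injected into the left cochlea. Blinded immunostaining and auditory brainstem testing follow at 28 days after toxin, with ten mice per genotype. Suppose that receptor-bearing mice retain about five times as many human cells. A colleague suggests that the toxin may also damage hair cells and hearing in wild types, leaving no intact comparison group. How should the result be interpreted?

Let's follow the toxin from muscle into blood and then the cochlea. Efficient entry requires its receptor, and the mouse version binds so poorly that mouse cells are roughly a thousandfold or more less sensitive. Much higher or repeated doses can cause off-target injury, but a single 4 ng/g dose should spare wild-type hair cells. Our staining and thresholds in their uninjected right ears will show this directly.

Where does the remainder go? Our human cells carry a sensitive receptor, so leftover toxin could kill some. However, three days of clearance should leave little, and both genotypes received the same dose. To create a fivefold difference, the few receptor-bearing cells would have to drain the supply while wild-type ears retained it, which is unlikely.

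Now we follow the graft. Cells can leak out, die, lodge or divide, and our final count combines all four. The surgery is shared, so the difference points to the environment they enter.

We should interpret the result as evidence that hair-cell ablation favours engraftment, with wild types serving as a valid intact comparison. It shows about fivefold more human cells 25 days after transplantation, without distinguishing better survival from proliferation or establishing that they became hair cells.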